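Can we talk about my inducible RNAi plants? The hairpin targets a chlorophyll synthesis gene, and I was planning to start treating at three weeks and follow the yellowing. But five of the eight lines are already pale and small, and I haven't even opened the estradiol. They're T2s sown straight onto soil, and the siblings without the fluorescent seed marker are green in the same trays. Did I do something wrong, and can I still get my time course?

I doubt you did anything wrong, and you can probably still get your time course. The hairpin is most likely leaking in those five lines. Basal expression varies with insertion site and copy number, and a little hairpin can silence effectively. Green siblings in the same trays argue strongly against soil or lighting trouble.

Your three green lines are the ones to test, as they could be either tight or inactive. On a few spare marker-positive plants from each, brush or spray 20 µM estradiol with about 0.01% Silwet L-77, repeating every two days. Include solvent-treated carriers and estradiol-treated marker-negative siblings, keeping mock plants in a separate tray. Check target RNA at two to three days, using primers outside the hairpin fragment, and watch the young leaves for seven to ten days. Mature leaves may stay green on the chlorophyll they already have.

Take forward the best two lines with normal target RNA before treatment and a clear drop afterwards. Sampling at days 0, 1, 2, 4, 7 and 10 should catch both knockdown and yellowing. Save seed and recheck the homozygous T3s, since doubling the dose can expose leakiness.

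If none responds, screen more transformants, or look for green, inducible segregants in the pale families. The already pale plants are useful supporting evidence, but can't give you a clean time zero.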